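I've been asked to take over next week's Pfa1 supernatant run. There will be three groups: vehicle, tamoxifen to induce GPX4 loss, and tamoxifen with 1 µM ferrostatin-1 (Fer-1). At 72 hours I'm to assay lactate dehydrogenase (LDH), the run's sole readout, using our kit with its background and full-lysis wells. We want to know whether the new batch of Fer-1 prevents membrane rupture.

The obvious move is to compare the three groups and see whether Fer-1 keeps the signal near vehicle. Is there any reason to distrust that here?

I would hesitate if I were measuring prostaglandins. Healthy Pfa1 cells release less of them after 72 hours in 1 µM Fer-1, so I'd need an inhibitor-only group to interpret a return to vehicle. For oxylipins I'd also want incubated cell-free medium as a reference, since living cells deplete many that the medium supplies.

But my readout is LDH, a cytosolic enzyme that escapes when membranes break. A drop in basal prostaglandin release doesn't enter into that measurement, and the kit's background wells already cover LDH from serum. The three groups answer the question being asked.

I'll subtract background, express release as a percentage of the matching full-lysis signal, and compare as usual. If tamoxifen raises LDH release and Fer-1 holds it near vehicle, I'll conclude that the batch prevents membrane rupture.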